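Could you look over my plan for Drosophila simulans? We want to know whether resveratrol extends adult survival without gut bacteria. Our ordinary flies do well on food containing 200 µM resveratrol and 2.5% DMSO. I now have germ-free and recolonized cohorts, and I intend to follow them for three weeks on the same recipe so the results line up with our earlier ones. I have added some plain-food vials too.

Cut the DMSO to 0.25% in every group, and rerun your ordinary flies at that level. At 2.5%, DMSO alone can kill germ-free adults that would tolerate it with their microbes, which could bury any benefit of resveratrol. Your plain-food vials would expose those deaths, but you would still have to start over.

For 200 µM, make an 80 mM stock and add 250 µL per 100 mL of food. Make sure it dissolves completely before you filter-sterilize it.

First compare 0.25% DMSO with plain food in germ-free flies, ideally for all three weeks, counting males and females separately. The evidence for this level comes from a single fly strain, so it needs checking in your simulans.

In the main run, give ordinary, germ-free and recolonized flies their own vehicle and plain-food vials, since restoring bacteria does not ensure tolerance. If vehicle survival falls short in any group, lower the DMSO throughout and repeat. Otherwise, measure resveratrol's benefit against each group's own vehicle, and compare those benefits.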